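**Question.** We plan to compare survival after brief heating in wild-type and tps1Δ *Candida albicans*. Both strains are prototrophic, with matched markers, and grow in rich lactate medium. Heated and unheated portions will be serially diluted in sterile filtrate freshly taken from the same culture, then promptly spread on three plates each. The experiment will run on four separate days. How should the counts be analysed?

**Model answer.** A nutritional marker might be feared to confound the comparison, but the strains are matched prototrophs.

Less obviously, a delicate mutant is being handled just before its viability is scored, and damage from handling can masquerade as sensitivity to the treatment. In PBS, tps1Δ cells die, apparently from a fall in external osmotic strength, and an unheated reference need not correct for it. That hazard depends on the diluent differing from the liquid the cells were in. Here they stay in their own culture fluid through every tube, so dilution imposes no osmotic step.

The standard analysis applies. Average each set of three plates, correct for dilution, and divide heated by unheated counts. Take logarithms, and compare the strains paired by day, with four replicates rather than twelve. Report the survival ratio between strains with its confidence interval.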